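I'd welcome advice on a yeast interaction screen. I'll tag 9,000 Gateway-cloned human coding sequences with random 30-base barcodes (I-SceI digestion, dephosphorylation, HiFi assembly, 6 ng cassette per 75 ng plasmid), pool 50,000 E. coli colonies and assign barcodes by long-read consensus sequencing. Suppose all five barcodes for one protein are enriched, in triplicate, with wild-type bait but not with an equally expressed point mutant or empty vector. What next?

Let's first ask whether those five barcodes could be pointing at the wrong protein. Thirty random bases give about 10^18 sequences, and 50,000 colonies give about 10^9 pairs, so the chance of any accidental match is roughly one in a billion. Biased synthesis would leave us ample margin. A chimeric read or poor consensus could misassign an occasional barcode, but we would need five independent mistakes converging on one coding sequence, all with the same bait preference. We can set that aside and simply discard ambiguous barcodes.

Now we walk through what else the cloning does to the DNA. I-SceI recognises an 18-base site, so cuts within coding sequences should be very rare. The phosphatase removes phosphates that ligase needs, but the HiFi exonuclease chews back those ends and exposes fresh ones. The 6 ng of cassette sounds small, yet if it is a few hundred bases against a plasmid of roughly 10 kb, we have a severalfold molar excess. Growth in E. coli will disfavour some inserts, and at 5.6 colonies per sequence we will miss some proteins, but that cannot create this hit.

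Could the prey just activate the reporter or improve growth? Then we would also see it rise with empty vector and mutant. Equal expression also removes the simplest explanation for the mutant's failure, although it doesn't distinguish a lost contact from a disturbed fold.

So we have a credible, mutation-sensitive interaction, and we should move on to validating it. We retrieve and sequence the clone, then retest it pairwise in fresh yeast against wild type, mutant and empty vector. If a known partner binds elsewhere on the bait, we include it to check the mutant's folding. I expect the retest to hold. We then compare both baits by co-immunoprecipitation in human cells, using purified proteins if we want to claim direct binding.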